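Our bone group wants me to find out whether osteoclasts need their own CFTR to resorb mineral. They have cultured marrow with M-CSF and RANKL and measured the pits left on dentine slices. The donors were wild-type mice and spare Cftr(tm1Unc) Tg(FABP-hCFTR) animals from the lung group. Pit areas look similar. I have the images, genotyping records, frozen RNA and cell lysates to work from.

Before remeasuring pits, I need to know what these osteoclasts express. In this line, the human CFTR intended for the gut also turns up in marrow-derived macrophages. Osteoclasts are close relatives. I can't assume that they express it too, or that it would restore function, which is unproven even in macrophages. Still, similar resorption says little until I have shown that CFTR is missing.

The frozen material lets me check. After DNase treatment, I'll run RT-qPCR for the disrupted portion of mouse Cftr and separately for human CFTR. The mouse assay alone could give a reassuring blank in cells containing human transcript. My plate needs wild-type osteoclasts and macrophages, a CFTR-positive human epithelial sample, and controls with reverse transcriptase omitted.

If homology leaves me with a shared primer pair, amplification by that pair alone points toward the transgene. Sequencing will distinguish it from a surviving mouse transcript. Once I've confirmed comparable efficiencies on both templates, I can express its level relative to wild type as 2^(−ΔΔCt), with ΔΔCt = (CFTR Ct − reference Ct) in mutants minus the same difference in wild type. The lysates get an antibody reactive with mouse and human CFTR, ideally with null cells lacking the transgene to define background.

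If well-controlled assays show neither form in the mutant osteoclasts, this strain may serve our purpose. If human CFTR appears, I'll record that beside the pit data and repeat with other donors, because neither more slices nor transgene-bearing controls would remove it.

For new cultures I'd choose nulls without gut correction and wild-type littermates anyway. Uncorrected F508del or G551D animals are options, though their remaining RNA and protein make functional confirmation necessary. If intestinal blockage is unmanageable, I'll turn to LysM-Cre with Cre-matched controls and measure deletion in the osteoclasts themselves.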